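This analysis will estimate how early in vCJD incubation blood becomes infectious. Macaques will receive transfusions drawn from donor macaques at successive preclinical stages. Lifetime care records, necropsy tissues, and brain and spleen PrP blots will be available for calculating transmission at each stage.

Transfused vCJD blood produces both classical disease and blot-negative illness, including spinal disease that usually stains negative too in macaques. Blots alone could therefore make an infectious stage look safe. For all recipients, including healthy survivors, we will add records of weakness and hand clumsiness, cord PrP immunohistochemistry, and blinded brain and cord histology, looking especially for bilateral necrosis-like lesions in lower cervical cord and brainstem. Age-matched macaques given uninfected blood will provide the comparison. No stage will be declared negative while its recipients have deposits or unexplained signs or lesions.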